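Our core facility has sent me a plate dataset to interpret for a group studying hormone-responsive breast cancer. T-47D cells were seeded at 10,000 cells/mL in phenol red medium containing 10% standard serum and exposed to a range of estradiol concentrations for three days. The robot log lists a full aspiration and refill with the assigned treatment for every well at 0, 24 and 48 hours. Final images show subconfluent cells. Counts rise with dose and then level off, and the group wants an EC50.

Before fitting, I asked myself whether anything could be holding the response down artificially. With these cells, the concern is medium left in place for days, particularly over a dense culture. Secreted growth-promoting factors collect in it and reduce the effect of estradiol, however much hormone is added.

The log settles that question. The cells started sparse, and the robot emptied and refilled every well at the outset and each day, vehicle wells included. Medium never stayed for days, and the images exclude a ceiling caused by confluence. I have no reason to request a repeat or adjust the numbers.

I will analyze this as a routine dose-response experiment. I will divide each count by the mean vehicle count on its plate and fit a four-parameter logistic curve against log concentration, checking that both plateaus are covered and the replicates agree. The group will get the EC50, its confidence interval and the maximum fold increase. I will label these as responses to added estradiol in standard serum, since that is the condition they tested.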